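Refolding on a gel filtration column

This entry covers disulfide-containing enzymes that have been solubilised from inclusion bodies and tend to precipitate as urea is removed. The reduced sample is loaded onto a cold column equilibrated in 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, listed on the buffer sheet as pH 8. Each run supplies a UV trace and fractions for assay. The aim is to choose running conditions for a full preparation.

1. Check that the resin and protein tolerate alkali. Exclude proteins with a pI near 10, because they would carry little net charge.
2. Adjust the phosphate and NaCl to pH 8.0, and only afterwards add 8.71 g/L arginine. Expect about pH 10–10.5. **Log the cold reading and leave it uncorrected.** The high pH can help prevent aggregation as the protein leaves the urea, so matching the buffer sheet may sacrifice yield.
3. Take separate portions to pH 9 and 8 with HCl. These are needed because the alkaline benefit has not been shown to be general.
4. Run a small, identical load in each buffer, cleaning and re-equilibrating between runs so that neither deposits nor pH carry over.
5. Use fresh urea and process fractions promptly on ice, since alkali promotes carbamylation, deamidation and disulfide damage.
6. Assay all pools at one pH and select the buffer with the highest total activity. Peak height cannot decide this, because misfolded protein also absorbs.
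7. Try a little folded product in storage buffer before exchanging the rest, in case it precipitates.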